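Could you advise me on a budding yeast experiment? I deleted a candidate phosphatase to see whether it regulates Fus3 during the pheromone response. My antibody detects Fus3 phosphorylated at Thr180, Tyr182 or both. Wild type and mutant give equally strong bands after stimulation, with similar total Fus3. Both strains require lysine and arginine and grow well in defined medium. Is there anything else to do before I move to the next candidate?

Keep this candidate for now. The deletion could increase doubly phosphorylated Fus3 at the expense of singly phosphorylated Fus3, and your antibody would report much the same sum.

Grow the mutant with heavy lysine and arginine and the wild type with light. Stimulate, mix equal protein, and digest without splitting the sites or epitope. Enrich the peptides on beads carrying your blotting antibody. Mass spectrometry will resolve the forms, which differ by 79.97 Da. Report each form's own heavy/light ratio, divided by that of a separately captured, unmodified Fus3 peptide.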